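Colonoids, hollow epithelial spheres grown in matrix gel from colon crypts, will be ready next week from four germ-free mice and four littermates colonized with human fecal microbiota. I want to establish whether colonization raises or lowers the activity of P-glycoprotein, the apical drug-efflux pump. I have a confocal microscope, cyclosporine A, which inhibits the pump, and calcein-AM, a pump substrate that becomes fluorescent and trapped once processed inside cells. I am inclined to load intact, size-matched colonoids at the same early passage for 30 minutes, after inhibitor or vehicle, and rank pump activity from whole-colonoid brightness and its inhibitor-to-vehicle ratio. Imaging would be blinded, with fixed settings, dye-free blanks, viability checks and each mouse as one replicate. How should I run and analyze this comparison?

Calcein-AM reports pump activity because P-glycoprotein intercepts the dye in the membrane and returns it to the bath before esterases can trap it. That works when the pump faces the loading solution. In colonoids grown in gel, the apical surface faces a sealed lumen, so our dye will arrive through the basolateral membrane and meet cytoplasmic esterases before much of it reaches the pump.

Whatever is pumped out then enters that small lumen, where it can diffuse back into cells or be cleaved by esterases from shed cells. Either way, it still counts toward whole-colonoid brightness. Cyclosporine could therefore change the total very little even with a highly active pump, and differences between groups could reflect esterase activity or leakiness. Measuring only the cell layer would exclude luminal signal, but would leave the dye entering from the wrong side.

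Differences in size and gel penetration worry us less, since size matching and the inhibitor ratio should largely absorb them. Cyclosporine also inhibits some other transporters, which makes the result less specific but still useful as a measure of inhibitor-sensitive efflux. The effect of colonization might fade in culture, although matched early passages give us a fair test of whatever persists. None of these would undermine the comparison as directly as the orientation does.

The esterases need another look, however, because turning the cells toward the bath would not remove them. Pump and enzyme compete for the same dye. If cleavage is fast, most dye is trapped even with the pump running, and inhibition adds little. A group with more esterase would thus be brighter and have a smaller inhibitor ratio despite identical pumping.

Can we assume equal cleavage after colonization? Nothing in our plan establishes it. Limited experimental evidence suggests that microbes can raise carboxylesterase expression considerably, which we could not have inferred here. Carryover into colonoids is plausible but unproven, and comparing hydrolysis rates in lysates would reveal it.

We should seed monolayers on permeable inserts and replace calcein-AM with rhodamine 123, which is already fluorescent. After checking that each barrier is intact, we can divide basolateral-to-apical permeability by the reverse permeability, with and without cyclosporine, and compare the inhibitor-sensitive efflux across mice. This should reliably give the direction of a sizeable difference retained in culture, while a null would leave the effect in living mice open.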